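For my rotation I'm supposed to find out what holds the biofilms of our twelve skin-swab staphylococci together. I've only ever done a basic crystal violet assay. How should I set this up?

Add an enzyme step to your crystal violet assay: dispersin B for the polysaccharide PNAG, proteinase K for protein and DNase I for extracellular DNA. One biofilm can depend on several. Older protocols use periodate for polysaccharide, but it is less specific and can miss PNAG in S. epidermidis. That varies between labs, so if you use it, check resistant biofilms with dispersin B.

Dilute overnight cultures 1:100 in TSB with 1% glucose and grow 200 µl per well in tissue culture plates for 24 hours at 37 °C. Rinse gently, then treat triplicate wells for two hours at 37 °C with dispersin B (40 µg/ml), proteinase K (100 µg/ml), DNase I (100 µg/ml, with magnesium and calcium) or matching buffer. Wash, stain and calculate percentage loss against buffer, repeating on three days.

Include blanks and a PNAG-dependent control such as S. epidermidis RP62A. Screen untreated biofilms first, because many skin isolates make too little to type.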